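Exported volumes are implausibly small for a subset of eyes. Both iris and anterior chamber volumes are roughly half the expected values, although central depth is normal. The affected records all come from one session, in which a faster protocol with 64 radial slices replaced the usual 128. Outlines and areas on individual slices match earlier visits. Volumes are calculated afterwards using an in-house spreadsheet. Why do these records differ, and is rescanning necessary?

The spreadsheet is almost certainly still assuming 128 slices, and you shouldn't need to rescan. Radial volumes are calculated by adding up the wedge that each slice represents. With 64 slices, each wedge is twice as wide, so keeping the old spacing gives half the volume. Central depth and slice areas don't depend on that spacing, which is why they look normal.

Look for a fixed 128 or angular step in the formula. For slices spanning the full diameter, the step is 180° divided by the slice count, so it should be 2.8125° rather than 1.40625°. If the step is already right, check whether 64 empty rows are being averaged in as zeros, or a fixed cell range is picking up only half the data.

To confirm, take a normal 128-slice record, remove every other slice and run it through the unchanged spreadsheet. The volumes should halve, then return to very nearly their original values once the formula is corrected. This also shows how little you lose with 64 slices, which is ample for total volumes.

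Keep a copy of the original results, make the spreadsheet read the slice count from each record, and recalculate that session. Check any other records with missing or rejected slices too, since the same error would lower their volumes less obviously.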